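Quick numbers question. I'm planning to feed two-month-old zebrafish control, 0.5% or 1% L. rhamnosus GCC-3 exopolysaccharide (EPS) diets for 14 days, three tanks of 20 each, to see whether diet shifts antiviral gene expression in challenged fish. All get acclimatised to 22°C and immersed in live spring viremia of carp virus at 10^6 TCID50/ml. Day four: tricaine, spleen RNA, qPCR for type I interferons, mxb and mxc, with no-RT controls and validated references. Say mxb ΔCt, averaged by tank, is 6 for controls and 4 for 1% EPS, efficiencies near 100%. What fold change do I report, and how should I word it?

Taking ΔCt as target minus reference, ΔΔCt is 4 − 6 = −2, and with efficiencies near 100% the fold change is 2² = 4. Tanks are your replicates, so calculate the confidence interval on the tank ΔCt values and then convert its limits to fold changes. Both groups were challenged, so this compares diets during infection, which is what you set out to measure.

I'd write: "Four days after SVCV challenge, splenic mxb expression was approximately fourfold higher in fish fed 1% EPS than in challenged fish fed the control diet (ΔΔCt = −2; 95% CI [lower to upper]; n = 3 tanks per diet)."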